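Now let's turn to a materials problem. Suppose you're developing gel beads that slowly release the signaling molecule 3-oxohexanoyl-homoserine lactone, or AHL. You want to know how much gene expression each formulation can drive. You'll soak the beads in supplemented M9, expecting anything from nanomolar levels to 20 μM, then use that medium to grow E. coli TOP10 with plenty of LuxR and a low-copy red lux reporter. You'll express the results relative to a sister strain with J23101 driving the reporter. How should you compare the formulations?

The usual move is to grow both strains in each sample and divide one by the other. The flaw is that your standard responds to the very thing the beads release. The sister strain has LuxR, and LuxR with AHL represses J23101. At 20 μM, about three quarters of its output disappears, and at ordinary inducing levels it loses less. Divide by a quarter and you've multiplied by four. Your most generous beads get a bonus they haven't earned.

So grow the reference in medium that has never met AHL. Use medium soaked with empty beads, prepared with the same solvent. Keep the backbone, reporter, ribosome binding site and promoter-reporter junction the same in both strains. You don't need a trial run to make this choice, because without AHL that repression can't happen.

Then subtract your backgrounds, take the slope of fluorescence over time, divide by optical density, and average across exponential growth. Divide every formulation's value by the one from that empty-bead reference, and say in your legend that it had LuxR but no AHL.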